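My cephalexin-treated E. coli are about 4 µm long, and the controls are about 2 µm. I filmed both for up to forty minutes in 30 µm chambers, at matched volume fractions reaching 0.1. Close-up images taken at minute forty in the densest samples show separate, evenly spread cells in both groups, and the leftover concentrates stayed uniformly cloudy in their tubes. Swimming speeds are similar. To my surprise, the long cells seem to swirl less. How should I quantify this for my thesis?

A rushed verdict would dismiss the weaker swirling as a drug artifact and send you off to rebuild your strain. That worry belongs to cultures in which cephalexin elongation boosts clumping by Antigen 43, and those call for a validated flu deletion at both lengths. Your cells are still separate at your highest density and latest time, so you can keep the strain and make the ordinary comparison.

Take the Fourier transform ṽ of each velocity field and evaluate E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), using the area A of your field of view. Find the peak position q* in the dense samples and report π/q* as the vortex size. For the strength of collective motion, report E(q*) less its dilute value. Plot that against locally measured volume fraction, with the variation between independent cultures.

A lower curve for long cells is a plausible effect of shape at this depth. Keep your conclusion to these lengths and chambers, since the gap may close under tighter confinement.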